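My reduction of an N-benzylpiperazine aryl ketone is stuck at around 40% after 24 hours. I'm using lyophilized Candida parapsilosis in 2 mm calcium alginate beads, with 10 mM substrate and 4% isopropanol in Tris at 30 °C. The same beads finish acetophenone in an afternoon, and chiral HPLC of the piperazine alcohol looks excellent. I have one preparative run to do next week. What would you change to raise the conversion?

Replace the calcium gelling bath with chilled 2% w/v zinc chloride. Freshly made zinc beads can carry slow piperazine ketones substantially further. Your acetophenone check cannot reveal this, because easy ketones end up about the same in either gel.

Don't let the amine or worries about toxicity deter you. The benefit can survive a full 12-hour cure, and zinc falls behind only after several reuses.

Warm 0.8 g sodium alginate in 40 mL water to 50 °C until dissolved. When it is cool, add 4 g dried cells suspended in 20 mL water and mix for one hour. Drip half into zinc and half into 2% calcium chloride, keeping diameters at 1.5–2 mm. Cure for 12 hours and give three washes with 50 mM Tris at pH 7.5. Load 0.3 g beads per mL of 25 mM Tris at pH 7.0, leaving substrate, isopropanol and temperature unchanged.

Replication is limited and the mechanism is unknown, so follow both batches on a small scale at 2, 4, 8 and 24 hours. Recheck enantiomeric excess, then use unused beads of the better type for your preparation.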